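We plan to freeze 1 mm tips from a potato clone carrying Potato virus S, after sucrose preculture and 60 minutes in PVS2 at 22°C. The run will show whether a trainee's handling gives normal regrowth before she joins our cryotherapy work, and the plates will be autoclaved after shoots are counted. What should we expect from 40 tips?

This is a survival-friendly setting in a method that cures by killing, and such settings probably spare unwanted cells as well. With virus S, ordinary exposures leave the shoots infected, and obtaining clean ones by freezing alone means prolonging PVS2 until only 3–5% regrow.

That matters only when somebody needs the plants to be clean. Yours will be counted and destroyed, so persistent virus cannot spoil the answer, and an exposure that kills nearly everything would hide poor handling.

Keep the 60 minutes. Expect roughly half the tips, around twenty, to regrow, with some variation by cultivar, and have her score organized shoots rather than tips that merely stay alive.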